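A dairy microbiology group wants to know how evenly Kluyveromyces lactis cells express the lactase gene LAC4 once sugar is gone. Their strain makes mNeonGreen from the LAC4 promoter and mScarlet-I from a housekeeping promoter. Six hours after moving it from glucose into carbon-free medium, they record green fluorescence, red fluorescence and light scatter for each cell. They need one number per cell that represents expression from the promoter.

Each signal is proportional to the amount of protein multiplied by its fluorescent fraction, approximately f = 1 / (1 + 10^(pKa − pH)). Let A be promoter output and C the cell's general expression capacity. Then green ∝ A × C × f_green and red ∝ C × f_red, giving:

green/red ∝ A × f_green/f_red.

Commonly quoted pKa values are similar, suggesting that the fractions cancel. Values reported in budding yeast, however, are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. These make f_green/f_red nearly 1 at pH 7 but roughly 0.3 at pH 5, an illustrative estimate. Because glucose withdrawal strongly acidifies only some cells, a single A can generate two peaks.

To remove f_green, let the LAC4 promoter drive mScarlet-I, whose fraction stays near 1. Approximate C by forward-scatter height in unbudded singlets:

red height/FSC-H ∝ A, approximately.

Revalidate the rebuilt reporter with galactose. The assumptions come from Saccharomyces, so test them by starving constitutive K. lactis controls for each color. Split green with steady red points to acidification. Red should correlate with FSC-H, and their quotient should be unimodal.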